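**Handout: Coinciding signals**

Read hastily, an RNA gel can reveal a transcription start that doesn't exist. Withholding one nucleotide should halt polymerase at a known place, so that length tells where each RNA began. But some polymerases slip past, and their longer products can match the length expected from an earlier start.

Protein blots mislead similarly. One antibody against RUFY1 gives bands in HeLa extracts at the sizes of both known forms, yet the lower band survives depletion of RUFY1 because another protein runs there. In both cases, the expected species gets credit for whatever shares its size.

**Exercise**

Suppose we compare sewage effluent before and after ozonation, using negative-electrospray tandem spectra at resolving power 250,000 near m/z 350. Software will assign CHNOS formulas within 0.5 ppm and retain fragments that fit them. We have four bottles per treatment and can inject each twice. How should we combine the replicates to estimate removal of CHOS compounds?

**Solution**

Mass alone identifies these precursors, and species too close to separate add into one signal. A peak 1.4 mDa wide corresponds to the band, and its formula to the expected RNA or protein. In terrestrial organic matter, even symmetrical CHOS peaks seem to harbour P-, Cl- or F-containing ions. Effluent may do likewise, and an ozone-resistant companion would make removal look too small in every replicate.

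Audit the formulas before averaging. Turn off the fragment filter, recalibrate, and match measured precursor-minus-product differences within ±0.2 mDa to a loss list including P, Cl and F. Reassign peaks whose contradictory matches recur above decoy levels, allowing those elements. Then average injections within bottles, and report removal with and without the flagged peaks.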